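Anyone testing sheep for a respiratory mycoplasma would assume that undiluted swab DNA gives the most sensitive PCR. Yet a tenfold dilution can reveal more carriers, because something in the extract, possibly abundant background DNA, holds back amplification.

Sequencing has a similar trap. Removing human cells from positive blood cultures should leave more microbial DNA to read, but the extracts can quickly disable a nanopore sequencer's pores, probably through contaminants carried over. In both cases, what accompanies the target limits its detection.

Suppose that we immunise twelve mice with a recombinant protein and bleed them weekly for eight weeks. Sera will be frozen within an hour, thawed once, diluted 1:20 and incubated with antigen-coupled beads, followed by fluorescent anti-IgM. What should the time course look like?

Here too, a complex sample enters a sensitive reaction. Its other ingredients can hinder detection, and the faintest signals vanish first.

| | Target | Interference | Step hindered |
|---|---|---|---|
| Swab | Mycoplasma DNA | Possibly background DNA | Amplification |
| Culture | Microbial DNA | Probably carryover | Pore reading |
| Serum | IgM | Complement | Probably secondary binding |

Prompt freezing preserves complement, so the response may seem to start late and end early, although its peak stays positive.

Active complement can lower bead signals roughly two- to tenfold. Diluting, as with swabs, can recover abundant IgG but may never reveal scarce IgM, and there is no preparation step to omit, as there is with cultures. Instead, heat serum at 56°C for 30 minutes, then test at 1:20 against identically heated negatives. Labs report mixed results, so first compare heated and unheated portions of early, peak and late bleeds, and adopt heating if it separates them better from negatives.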